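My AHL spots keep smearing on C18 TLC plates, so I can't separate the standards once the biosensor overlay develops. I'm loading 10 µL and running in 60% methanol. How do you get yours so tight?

The likeliest culprit is the 10 µL load, which spreads into a wide origin before the run starts. Your 60% methanol is standard. Dissolve the AHLs in ethyl acetate or acetonitrile and apply 1 to 2 µL in 0.5 µL portions, drying between them to keep the spot within 2 to 3 mm. Avoid DMSO, and run in a lidded tank that has equilibrated for 30 minutes.

Too much AHL also gives huge spots, and biosensor sensitivity varies by orders of magnitude between compounds. Run a threefold dilution series of each standard, then mix them at the lowest clearly visible amounts.

The overlay can blur a good separation too. Dry the plate completely, pour about 3 mm of seeded soft agar at no more than 45 °C on a level surface, and incubate at 28 to 30 °C without letting condensation drip. Photograph as soon as the spots are clear.

Shape tells you which to fix. Large round spots suggest overloading or diffusion, vertical streaks suggest the chromatography, and sideways smears suggest a wet overlay. The 3-oxo AHLs naturally tail on C18, so judge your technique with an unsubstituted standard. If neighbours still overlap, try 50 to 55% methanol for short chains or 70% for long ones, or fall back on LC-MS.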